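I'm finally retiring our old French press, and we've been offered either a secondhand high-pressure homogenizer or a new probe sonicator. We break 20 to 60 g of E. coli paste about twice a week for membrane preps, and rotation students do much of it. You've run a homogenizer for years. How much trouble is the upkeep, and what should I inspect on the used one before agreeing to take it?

I'd take the homogenizer if it passes a test run. At 20 to 60 g, sonication is slow, heats the sample and varies between users. It only wins for small volumes.

Upkeep is modest: about 15 minutes of flushing per use, with water followed by 20% ethanol, plus periodic seal changes and occasional valve replacement. Most trouble comes from clogs, trapped air and lysate left to dry inside.

Before agreeing, check the following:

- Run water, then real cell suspension, at 15,000 to 20,000 psi. Look for consistent pressure and no leaks, especially around the plunger.
- Inspect the valve, seat and plunger for pitting or scoring. If it uses an interaction chamber, compare flow with the specification.
- Confirm that the gauge and cooling work, and whether it needs compressed air or special power.
- Ask for service and decontamination records, and make sure parts are still sold.

For routine preps, resuspend in about 5 mL of buffer per gram with DNase and magnesium, strain out lumps, and make two or three chilled passes at around 15,000 psi.

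Keep a spare seal kit, supervise each student's first few runs, and make cleaning part of signing off. If it can't hold pressure, get a rebuild quote before letting the French press go.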